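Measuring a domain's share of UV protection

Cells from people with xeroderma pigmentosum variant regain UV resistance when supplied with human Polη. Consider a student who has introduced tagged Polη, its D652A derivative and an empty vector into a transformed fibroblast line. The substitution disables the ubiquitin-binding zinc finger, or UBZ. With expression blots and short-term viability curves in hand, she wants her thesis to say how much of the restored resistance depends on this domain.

Remove the domain altogether, and compare the result with the point mutant. UBZ point mutants can accumulate poorly on chromatin and rescue badly, whereas a nuclear-targeted truncation without the UBZ reaches chromatin and rescues considerably. Both have lost UBZ-mediated ubiquitin binding, so that loss cannot explain the gap between them. Equal expression does not guard against this error.

1. Express residues 1–511 alongside D652A, adding a C-terminal nuclear localization signal to replace the native one.

2. Include full-length Polη mutated only in PIP2, the PCNA-binding box near residue 707 that the truncation loses. It should rescue about normally.

3. Look for redundancy with PIP1, near 443, and PIP3, near 483. Single and double PIP mutants rescue well, but the triple is impaired. Replace the conserved hydrophobic residues with alanine, and compare the full-length triple mutant with the truncation mutated in PIP1 and PIP3. Poorer rescue by the truncated version points to a UBZ contribution.

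4. Fractionate every pool with and without UV. Remove soluble proteins with mild detergent, release chromatin proteins with micrococcal nuclease, and immunoblot whole-cell, soluble, chromatin and insoluble samples. Counting foci will not do, because PIP2 mutants lack foci yet reach chromatin and protect cells.

5. In stable pools with comparable expression, determine the dose leaving 37% survival. Convert it to rescue lost as (wild type − construct)/(wild type − vector).

6. If D652A is depleted from chromatin and rescues less than the truncation, estimate the contribution from the truncation versus the PIP2 mutant, and expect it to be partial. If both designs agree and reach chromatin normally, the attribution to binding is firmer.

The truncation also lacks RAD18-binding, REV1-binding and regulatory sites, and it may escape normal control. The evidence rests on ectopic expression in transformed fibroblasts and short-term assays with caffeine. Why point mutants fare worse is unproven, so measure the gap for your own substitution and assay.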